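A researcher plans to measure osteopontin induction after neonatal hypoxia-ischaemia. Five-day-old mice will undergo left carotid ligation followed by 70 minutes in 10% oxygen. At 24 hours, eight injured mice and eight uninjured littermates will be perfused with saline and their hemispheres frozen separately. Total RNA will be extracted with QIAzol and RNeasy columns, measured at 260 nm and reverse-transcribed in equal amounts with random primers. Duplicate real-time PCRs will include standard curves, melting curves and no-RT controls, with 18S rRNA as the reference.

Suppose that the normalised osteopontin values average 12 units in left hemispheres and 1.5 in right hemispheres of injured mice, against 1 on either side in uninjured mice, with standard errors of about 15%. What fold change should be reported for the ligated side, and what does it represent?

I'll follow the transcript from the tissue onward. Perfusion removes circulating cells but leaves resident and infiltrated ones. Homogenising a hemisphere then mixes lesion with spared tissue, so I get an average that probably understates local induction. QIAzol leaves protein and most DNA behind, and the columns lose mainly small RNAs, retaining both osteopontin mRNA and 18S. Random primers copy both, while the standard curves, melting curves and no-RT controls cover efficiency, wrong products and residual DNA.

Could dying tissue lose 18S and inflate the ratio? Equal amounts of total RNA, mostly ribosomal, go into each reaction, so 18S should stay fairly steady. Explaining this result would require a roughly twelvefold selective loss, which is implausible and would be obvious in the raw cycle values.

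I also need the right baseline. The right hemisphere experienced hypoxia and reads 1.5, so dividing by it gives eightfold, which measures only the difference between sides.

I would report about a 12-fold increase over uninjured left hemispheres, with a standard error of roughly 2.5. It represents hemisphere-wide osteopontin mRNA abundance relative to 18S at 24 hours, combining increased expression per cell with any recruitment of expressing cells. It does not measure protein.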